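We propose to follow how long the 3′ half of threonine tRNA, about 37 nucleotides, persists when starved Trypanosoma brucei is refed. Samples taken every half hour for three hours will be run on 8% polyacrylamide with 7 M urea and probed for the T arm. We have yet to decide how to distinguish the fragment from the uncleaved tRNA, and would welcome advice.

The natural choice is gel position, so I considered whether it can be trusted for a structured RNA. It becomes unreliable when lengths are so close that differences in shape might outweigh them. Indeed, on this gel, threonine tRNA missing its three-nucleotide CCA tail runs above the intact form, perhaps because of folding, and that pair must be told apart by their 3′ ends.

Your fragment, however, is about half the length of its parent, and is known to run far below both of those bands. An ordinary size assignment is sound. Include a small-RNA ladder covering roughly 20 to 100 nucleotides, take the band near 37 as the 3′ half, and plot its signal, normalised for loading, against time after refeeding.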